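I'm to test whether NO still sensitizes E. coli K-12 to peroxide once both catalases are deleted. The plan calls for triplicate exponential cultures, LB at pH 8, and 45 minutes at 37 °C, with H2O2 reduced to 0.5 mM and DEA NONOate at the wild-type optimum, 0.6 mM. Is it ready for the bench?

One dose was tuned with the main target present, and I'm taking that target away. If an agent both helps and hinders killing, losing its largest helpful effect can leave the others cancelling.

Here the high dose is for inhibiting catalase. The other route to sensitization, blocked respiration, saturates near 0.03 mM donor, while surplus NO protects, possibly by tying up iron. At 0.6 mM I'd probably get a false negative and call catalase the only target.

Not ready, then: the donor has to come down too. I'll begin at 0.06 mM with 0.5 mM H2O2, then cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. I'll compare each combination with the product of the single-agent surviving fractions, and report no detectable second target only if sensitization is missing throughout.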